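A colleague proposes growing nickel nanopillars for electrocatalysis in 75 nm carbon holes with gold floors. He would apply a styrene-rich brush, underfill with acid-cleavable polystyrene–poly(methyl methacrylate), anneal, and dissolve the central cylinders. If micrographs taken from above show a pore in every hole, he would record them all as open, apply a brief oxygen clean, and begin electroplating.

**Review:** Those micrographs would count entrances without showing exposed gold. On TEOS oxide floors, this preparation leaves polymer plugs tens of nanometers deep. Whether gold shares the problem is unsettled, but plugs would prevent plating.

He should first examine several transmission electron cross-sections, including a brush-only control. Thick residue in both means rinsing better and resectioning, while thin brush alone permits his brief clean. If residue appears only after assembly, he should divide its thickness by the in-hole oxygen rate, add overetch, confirm that the mold will survive, and etch directionally before plating.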